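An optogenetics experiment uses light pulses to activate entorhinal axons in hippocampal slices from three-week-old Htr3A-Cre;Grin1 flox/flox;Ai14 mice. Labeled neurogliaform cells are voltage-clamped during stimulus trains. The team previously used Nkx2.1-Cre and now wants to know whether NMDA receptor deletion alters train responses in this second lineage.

**What does switching drivers change?** Loss is no longer nearly complete. Expect roughly a quarter of labeled cells to be null and half to keep NMDA/AMPA above 1, much as in younger pups. Evidence is limited, so pilot each driver.

**How should cells be grouped?** Measure each cell's light-evoked ratio (NMDA at +50 mV over AMPA at −70 mV) and separate them at the matched controls' lower limit. Grouping by color could hide half the effect.

**Are high-ratio cells wasted?** No, they are within-slice controls. If only their low-ratio neighbors differ from wild type, the change is probably cell autonomous.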